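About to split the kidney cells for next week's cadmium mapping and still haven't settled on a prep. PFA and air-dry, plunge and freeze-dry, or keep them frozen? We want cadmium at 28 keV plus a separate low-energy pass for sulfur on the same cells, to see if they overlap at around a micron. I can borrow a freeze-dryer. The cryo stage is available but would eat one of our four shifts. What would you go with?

I'd plunge and freeze-dry. It should preserve distributions well enough at a micron, makes the same cells easy to revisit, and keeps all four shifts. PFA and its washes can move or remove cadmium.

1. Seed on silicon nitride windows, aiming for 50 to 70% confluence, with three per condition plus spares and untreated controls.
2. Rinse twice for a few seconds in about 150 mM ammonium acetate. Avoid HEPES or MOPS rinses, which add sulfur.
3. Wick from the edge and plunge into liquid ethane.
4. Transfer on a metal block chilled in liquid nitrogen and dry overnight, ideally starting at minus 80 °C or colder. Warm slowly under vacuum before venting.
5. Photograph the cells and store them over desiccant.
6. Map cadmium first, giving most of the time to its weaker signal. Map sulfur last, in helium or vacuum with a short dwell to limit damage. Use roughly 0.5 micron steps and include a landmark visible at both energies, since the beam can shift.

Sulfur goes last because low-energy X-rays are absorbed more strongly and can shrink even dried cells, which a landmark won't correct. This doesn't happen on every setup, so map a spare cell twice at your sulfur settings and compare outlines and photos. Lower the dose if it shrinks.

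Try a spare window in the dryer this week, because many only cool the condenser and can let samples thaw. Switch to cryo if that trial gives collapsed cells, or if you later need speciation or much finer resolution. I'd keep PFA only as a last resort.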